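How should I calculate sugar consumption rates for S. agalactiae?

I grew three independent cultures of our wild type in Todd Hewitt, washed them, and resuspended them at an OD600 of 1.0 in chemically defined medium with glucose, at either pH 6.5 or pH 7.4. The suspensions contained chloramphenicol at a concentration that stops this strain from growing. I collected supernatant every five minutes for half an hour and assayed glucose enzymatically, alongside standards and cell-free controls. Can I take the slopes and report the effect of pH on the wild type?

The usual calculation divides the slope by cell density and assigns the result to the strain you started with. Its blind spot is that a population can change while it grows. With S. agalactiae in defined medium, cells carrying mutations in the fatty acid synthesis repressor FabT can become common after only one to three overnights. Anyone growing cultures that way should cut the generations spent in defined medium and sequence fabT.

Such enrichment needs cell division. Your cells did their growing in Todd Hewitt, where this selection has not been observed, and met the defined medium for just thirty minutes with growth blocked by chloramphenicol. A rare mutant had no way to overtake the others, so you can use the ordinary analysis without genotyping.

1. Convert the assay signals to glucose concentrations with your standard curve, allowing for any dilution. Use only readings within the range of the standards.
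2. Plot concentration against time for each suspension and fit a straight line. If the later points bend, use the initial linear portion.
3. Subtract the slope of the cell-free control at the same pH.
4. Calculate the specific rate as minus the corrected slope divided by OD600. With concentrations in mM and time in minutes, the result is in mM per minute per OD unit.
5. For each of the three cultures, divide the rate at pH 6.5 by the rate at pH 7.4. This pairing takes account of differences between cell preparations.
6. Report the individual rates and ratios, with their mean and spread. Your sample size is three, since time points are not independent replicates.

Describe the values as glucose consumption by growth-arrested wild-type cells, and state the preculture medium and starting pH.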